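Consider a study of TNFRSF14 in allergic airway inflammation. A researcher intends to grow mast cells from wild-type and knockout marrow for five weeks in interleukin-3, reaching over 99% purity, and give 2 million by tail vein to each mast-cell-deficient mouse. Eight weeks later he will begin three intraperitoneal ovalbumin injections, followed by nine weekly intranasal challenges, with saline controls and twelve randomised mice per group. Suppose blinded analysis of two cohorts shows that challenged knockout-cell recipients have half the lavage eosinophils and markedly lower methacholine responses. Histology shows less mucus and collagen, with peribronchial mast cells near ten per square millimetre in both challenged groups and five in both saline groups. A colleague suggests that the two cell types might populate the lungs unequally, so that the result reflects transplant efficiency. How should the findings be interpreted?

Unequal engraftment would explain the milder disease if knockout-cell recipients had substantially fewer mast cells around their airways. The histology shows otherwise. Both groups have about five per square millimetre with saline and ten after challenge, so the two cell types populate the relevant tissue and increase with inflammation to the same extent. The hosts, cell dose and purity are also matched, which leaves the receptor on the transferred cells as the explanation.

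The findings indicate that mast cell TNFRSF14 promotes airway eosinophilia, hyperresponsiveness, mucus production and collagen deposition in this model, by affecting what the mast cells do once they are in the lung.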